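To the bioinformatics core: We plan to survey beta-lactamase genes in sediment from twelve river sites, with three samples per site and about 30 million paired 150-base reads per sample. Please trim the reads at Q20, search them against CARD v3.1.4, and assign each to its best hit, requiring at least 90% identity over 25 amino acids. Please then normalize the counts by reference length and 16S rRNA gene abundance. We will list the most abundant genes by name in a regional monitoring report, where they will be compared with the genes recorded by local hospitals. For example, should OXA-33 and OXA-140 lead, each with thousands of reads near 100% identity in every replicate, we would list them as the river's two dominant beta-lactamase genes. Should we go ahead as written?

I see a reasonable pipeline for detecting beta-lactamase families, but the report will name individual variants and set them beside hospital records. Can these reads support those names?

A 150-base read covers at most 150/3 = 50 amino acids, while an OXA enzyme has roughly 270. Named variants can differ by a single residue, so many reads will match several references equally well. The threshold is looser still, since two mismatches in 25 residues give 23/25 = 92% identity and pass. A best hit may therefore reflect tie-breaking or database order.

Would thousands of nearly perfect matches reassure me? They would make sequencing error an implausible source of the signal, but reads from shared regions match the wrong variant perfectly too. Agreement among replicates doesn't help, because the same assignment rule would repeat the same mistake. Normalizing by length and 16S only rescales the counts after the names have been chosen.

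Pairing could link some distinguishing positions, but the plan doesn't require that, and distant positions may lie beyond one fragment. Assembly could help, although close variants in sediment can collapse into one consensus.

So if OXA-33 and OXA-140 led, I would conclude that genes resembling them were abundant. The actual genes might be relatives that the hospitals record under other numbers, and we could then report a difference between river and clinic that doesn't exist.

I would not go ahead as written. I would keep the sampling and sequencing, but pool references that the reads cannot distinguish, report abundance by those groups, and collapse the hospital records into the same groups. I would name an individual variant only where a full-length sequence, such as one from accurate long-read amplicons, links its distinguishing positions. I expect the leading groups to be fairly robust, and I am highly confident that best hits alone cannot justify the variant names.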